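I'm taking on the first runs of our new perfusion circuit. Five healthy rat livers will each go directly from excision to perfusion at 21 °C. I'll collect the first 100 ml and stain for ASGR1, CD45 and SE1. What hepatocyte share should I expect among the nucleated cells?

Reading only the earliest outflow gives me pause, because a low count can conceal damage when cells are destroyed or slow to leave. After severe cold ischemia, possibly for those reasons, the first effluent shows a smaller hepatocyte share than after moderate ischemia. Intact hepatocytes follow later, so stored livers need grading from the whole recirculated perfusate.

That concealment requires prolonged storage injury, though, and these livers won't be stored at all. Fresh livers give the same tiny share early and after recirculation.

I expect around 0.1% hepatocytes, with leukocytes making up most of the cells. I'll use the first 100 ml as planned, concentrate at 200 g, stain within the hour, and take a low value at face value.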